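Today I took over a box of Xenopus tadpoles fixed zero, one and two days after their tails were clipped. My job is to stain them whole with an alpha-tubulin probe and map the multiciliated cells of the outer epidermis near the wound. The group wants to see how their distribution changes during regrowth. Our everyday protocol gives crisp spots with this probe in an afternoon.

Will the older stumps need special handling? They would if I were after a notochord transcript, since healing closes the route into that tissue and conditions that suit fresh cuts can then miss real expression. But the cells I'm scoring face the solution on all three days, so closure doesn't hide them. Extra digestion would only risk stripping the epidermis I need. I'll run our normal protocol with a sense control, stop when the spots are distinct, and map them against distance from the cut.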